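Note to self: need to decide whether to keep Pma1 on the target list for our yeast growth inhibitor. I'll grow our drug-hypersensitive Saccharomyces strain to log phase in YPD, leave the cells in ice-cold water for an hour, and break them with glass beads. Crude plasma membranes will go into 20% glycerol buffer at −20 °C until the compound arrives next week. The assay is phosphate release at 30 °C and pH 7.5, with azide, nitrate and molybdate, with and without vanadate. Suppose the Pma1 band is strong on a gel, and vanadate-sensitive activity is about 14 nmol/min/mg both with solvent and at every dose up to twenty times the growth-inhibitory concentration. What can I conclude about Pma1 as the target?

The cells leave YPD with Pma1 in its glucose-activated state, and then spend an hour in water. Without glucose, the pump loses its activating phosphorylation and its tail inhibits it again. Cold may slow that change, but I cannot count on it to stop it. The resting form has lower turnover, weaker ATP affinity and a more acidic optimum.

Bead breakage could lose the protein to proteolysis or the wrong fraction, but the strong band argues against both. A week in glycerol at −20 °C might cost some activity, though it is a less likely explanation for near-total loss. The band, however, looks the same whether the pump is working or not.

The membranes then enter an assay at pH 7.5, well above the resting enzyme's optimum near 6. I would expect very little activity there, and 14 nmol/min/mg fits, since active preparations should give hundreds or more.

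So where does that phosphate come from? Azide, nitrate and molybdate suppress the mitochondrial ATPase, vacuolar ATPase and phosphatases. Vanadate, though, also inhibits other P-type pumps and ABC transporters, which could supply much of such a small signal. Complete inhibition of Pma1 might barely move it. Even if the signal is Pma1, a compound preferring the activated form could be missed.

Finally, the compound could partition into lipid or need cellular conversion. A twentyfold excess gives some cover against the first, and nothing yet points to the second.

The flat curve would therefore tell me almost nothing, and Pma1 stays on the list. I am confident the test is uninformative as designed, without that making Pma1 any likelier. I will give the washed cells glucose for ten minutes just before breakage, keep it present during lysis, and assay at pH 6.5. Before using the compound, I will require activity in the hundreds and severalfold above a starved preparation. A flat curve then would count substantially against direct inhibition.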